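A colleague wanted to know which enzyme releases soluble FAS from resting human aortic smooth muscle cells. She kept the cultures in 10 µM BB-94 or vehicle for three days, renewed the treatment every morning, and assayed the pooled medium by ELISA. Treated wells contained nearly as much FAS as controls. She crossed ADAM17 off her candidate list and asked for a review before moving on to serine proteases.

Such readings can arise even when release depends on ADAM17, because BB-94 can spare multi-day, unstimulated shedding despite daily renewal. The evidence is narrow and the mechanism unknown, so she should let stable knockdown decide. She needs two independent lentiviral shRNAs, a non-targeting control, and blots confirming depletion before and after a 72-hour collection. If both shRNAs lower soluble FAS per cell, ADAM17 stays. Inhibition by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, adds support if cells remain healthy. Exclusion requires convincingly unchanged shedding despite strong depletion.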